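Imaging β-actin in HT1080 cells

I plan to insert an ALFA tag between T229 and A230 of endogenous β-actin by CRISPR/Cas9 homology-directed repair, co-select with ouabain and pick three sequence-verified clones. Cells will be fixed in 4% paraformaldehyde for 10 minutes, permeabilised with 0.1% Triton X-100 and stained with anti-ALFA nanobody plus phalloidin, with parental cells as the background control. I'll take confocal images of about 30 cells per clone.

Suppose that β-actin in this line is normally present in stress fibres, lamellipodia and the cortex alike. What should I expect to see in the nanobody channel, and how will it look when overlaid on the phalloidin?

Nanobody staining is most straightforward when the tag sits on a free terminus. Yours is internal, in a protein that packs into filaments, so we need the actin to assemble and the epitope to stay reachable.

Poor incorporation would leave a diffuse signal beside normal phalloidin fibres. However, residues 229 and 230 lie on the surface of subdomain 4, away from the nucleotide cleft and the main filament contacts, and the insert leaves the processed N-terminus intact. A modest assembly penalty would only lower the contrast.

Masking would have to hide most tags in a structure to erase it. That seems unlikely, since ALFA forms its own stable helix, has no lysines for formaldehyde to cross-link, and is detected by a probe small enough to enter bundles. Phalloidin binds at a separate site between the strands.

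You should therefore see stress fibres, lamellipodial edges and cortex in the nanobody channel, overlapping closely with phalloidin, with parental cells nearly dark. Expect some extra cytoplasmic haze from tagged monomer, and local differences in the colour ratio because phalloidin also labels γ-actin and any untagged β-actin. Brightness may vary between clones with the number of edited alleles.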